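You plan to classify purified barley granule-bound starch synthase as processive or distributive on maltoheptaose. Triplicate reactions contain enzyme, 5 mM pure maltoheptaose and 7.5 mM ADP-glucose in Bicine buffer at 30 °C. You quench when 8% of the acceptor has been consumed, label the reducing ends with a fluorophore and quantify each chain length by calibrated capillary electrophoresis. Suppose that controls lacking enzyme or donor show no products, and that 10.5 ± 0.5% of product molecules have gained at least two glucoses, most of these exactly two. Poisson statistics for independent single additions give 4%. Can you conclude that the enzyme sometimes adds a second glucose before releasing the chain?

The electropherogram tells us how many chains have each length at the quench. A nine-glucose chain gives the same peak whether it gained two residues in one encounter or was released as maltooctaose and captured again, so we need to know how much recapture could contribute.

First we can clear away the analytical worries. Longer oligosaccharides contaminating the acceptor would appear without enzyme, and a disproportionating activity would make products without donor, yet both controls are blank. Each chain carries one label and the response is calibrated, so detection bias is unlikely to turn 4% into 10.5%. The gap is far beyond replicate scatter, and only about 6% of the donor has been used.

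That leaves the Poisson baseline, which assumes that maltoheptaose and maltooctaose are equally good acceptors. Suppose instead that the enzyme always releases its product, but its specificity constant is r times higher for maltooctaose. At low conversion, the fraction of products extended again is roughly r times half the conversion. With r equal to one we recover 4%, and with r near 2.7 we get 10.5%, mostly as exactly two additions. That preference amounts to only about 0.6 kcal/mol, which one extra glucose contact could supply. We have no measurement that excludes it, and using 5 mM acceptor does not help, because competing substrates are used according to their concentrations and specificity constants even at saturation.

The explanations separate when we lower the conversion. Recapture requires free maltooctaose to accumulate, so its share of products falls toward zero, whereas addition without release persists from the first turnovers. At 1% conversion we would expect about 1.4% multiply extended products from acceptor preference alone, against about 7% if processivity explains the excess.

So we cannot yet draw that conclusion, because there is a real risk of calling a distributive enzyme processive. We should run a time course from about 1% to 8% conversion and claim occasional processivity only if the multiply extended fraction extrapolates to a clearly positive intercept.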